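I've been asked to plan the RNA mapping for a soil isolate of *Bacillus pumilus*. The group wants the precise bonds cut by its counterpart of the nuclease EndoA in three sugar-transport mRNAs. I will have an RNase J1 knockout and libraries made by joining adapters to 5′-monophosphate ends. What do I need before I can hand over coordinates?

In *Bacillus subtilis* lacking RNase J1, these libraries miss EndoA's 5′-hydroxyl ends and peak two nucleotides downstream, sometimes farther. Whether *B. pumilus* does likewise is unsettled, but if so, my coordinates would be wrong. I therefore won't accept the peaks unchecked or simply subtract two.

I'll locate the cuts by end-enriched RNA sequencing (Rend-seq), whose cDNA circularization captures hydroxyl ends. For confirmation, I'll map upstream 3′ ends, including T4 polynucleotide kinase dephosphorylation, in a mutant lacking this species' 3′ exonucleases. I'll compare my peaks with those cuts and hand over the bonds where both fragments meet.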